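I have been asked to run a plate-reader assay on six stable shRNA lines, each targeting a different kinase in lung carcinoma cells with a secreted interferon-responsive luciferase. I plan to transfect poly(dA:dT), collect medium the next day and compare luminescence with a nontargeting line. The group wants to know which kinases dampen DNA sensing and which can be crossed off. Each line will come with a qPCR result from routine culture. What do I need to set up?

A quick reading could cross off a kinase that was no longer silenced when the cells were making luciferase. Luminescence tells me nothing about the target, and the supplied qPCR describes resting cells.

In tamoxifen-resistant T47D and MCF7 cells, shRNA-silenced FGFR1 mRNA comes partly or wholly back after 24 hours of transfected poly(dA:dT), while control cells show no change. Whether my kinases behave that way is an open question, so I will start by checking them. Testing the nontargeting line alone would not do.

After removing the medium, I will extract RNA from the cells left in those wells. For each kinase I need hairpin and nontargeting cells, both mock-treated and stimulated. I will divide normalized target expression in the hairpin line by that in the nontargeting line, separately for each treatment.

If the ratio rises with stimulation, I will follow the protein through the assay by blot and add wells with reagent only. Lines with an unchanged signal and a recovered target go down as inconclusive. I will cross off only those whose target stays depleted.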